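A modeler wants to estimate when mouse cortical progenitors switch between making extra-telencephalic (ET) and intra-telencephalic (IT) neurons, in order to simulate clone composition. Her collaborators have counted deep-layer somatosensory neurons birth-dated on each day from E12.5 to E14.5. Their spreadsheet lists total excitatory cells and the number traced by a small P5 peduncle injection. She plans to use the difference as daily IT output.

A neuron is traced only if its axon meets tracer. If a cohort has IT fraction f, and the injection captures a share c of the remainder, subtraction gives 1 − c(1 − f). Capture peaks at E13.5 but approaches zero for the non-callosal E12.5 cohort, which therefore appears entirely IT. The fitted switch can run backward.

Eliminate c by measuring IT neurons directly. Saturate the corpus callosum with tracer at P5, before transient axons disappear. At P10, fit the model using f ≈ traced birth-dated neurons / all birth-dated excitatory neurons, counted contralaterally. Incomplete filling lowers this estimate.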